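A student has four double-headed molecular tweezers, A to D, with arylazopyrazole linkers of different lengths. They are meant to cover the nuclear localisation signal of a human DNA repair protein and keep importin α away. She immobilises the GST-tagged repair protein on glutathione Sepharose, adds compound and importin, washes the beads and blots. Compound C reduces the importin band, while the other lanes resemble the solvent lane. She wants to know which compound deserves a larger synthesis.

**Question 1. Does the blot establish that C is best?**

No. Such tweezers can stick to the resin and conceal their own activity, so C may merely be the least sticky. Bait-free beads incubated with importin and each compound will test this. Persistent yellowing or increased importin retention discredits the assay for that compound.

**Question 2. What should she measure instead?**

She should measure anisotropy in solution. She preincubates 50 nM Cy5-labelled signal peptide with 20 µM compound, then titrates importin while holding both concentrations constant. Fitting a quadratic binding curve gives an apparent KD, which she divides by the solvent-only KD. The largest reproducible ratio wins, with each light-generated isomer tested separately. If poor saturation leaves the confidence intervals unresolved, she declares a tie.

**Question 3. Why not add tweezers to the assembled complex?**

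They may fail to dislodge tightly bound importin within the experiment, giving another false negative. She therefore adds them first, fixes the timing and checks for drift. Her result will describe prevention of binding only.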